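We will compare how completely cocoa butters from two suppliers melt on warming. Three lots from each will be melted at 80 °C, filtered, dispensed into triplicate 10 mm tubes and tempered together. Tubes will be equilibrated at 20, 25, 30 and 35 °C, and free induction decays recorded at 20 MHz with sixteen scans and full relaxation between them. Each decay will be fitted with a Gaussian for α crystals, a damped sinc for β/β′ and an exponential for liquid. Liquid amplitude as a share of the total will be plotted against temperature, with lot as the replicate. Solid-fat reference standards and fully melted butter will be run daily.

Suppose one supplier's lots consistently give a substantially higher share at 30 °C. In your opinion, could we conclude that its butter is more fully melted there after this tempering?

A higher liquid share means more melting only if the two butters convert their solid and liquid contents into signal in much the same way, so that is what I would test the inference against.

Suppliers' butters can differ in triglyceride composition, and the signal counts protons rather than grams. However, cocoa butter triglycerides have very similar hydrogen contents, so any resulting bias should be far smaller than a substantial difference. Tube filling, receiver gain and the temperature dependence of magnetisation scale both phases together and cancel within each decay. Crystals and oil relax at different rates, but full relaxation between scans prevents selective saturation.

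Crystal form deserves more thought. The same tempering may leave different polymorphs in the two butters, and these lose different amounts of signal during the receiver dead time. A single correction factor taken from reference standards could then misstate their solids unequally. You are instead fitting the solid decay shapes, which accommodates that difference when amplitudes are taken at time zero. The division between α and β/β′ may be imperfect, but your result needs only their sum, and the slowly decaying liquid is readily separated from both. Little α should survive at 30 °C anyway.

Filtering removes particles that could masquerade as solid fat, and the fully melted runs would reveal a spurious solid component. Melting at 80 °C erases earlier crystal history, while shared tempering limits handling differences. One butter may crystallise more slowly or into a lower-melting form, but that would be a real reason for it being more liquid under your conditions.

Yes, I would conclude that this supplier's butter, as represented by these lots, is more fully melted at 30 °C after this tempering. I am fairly confident, since the remaining measurement risks look too small to create a substantial, consistent gap. Go ahead as planned.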